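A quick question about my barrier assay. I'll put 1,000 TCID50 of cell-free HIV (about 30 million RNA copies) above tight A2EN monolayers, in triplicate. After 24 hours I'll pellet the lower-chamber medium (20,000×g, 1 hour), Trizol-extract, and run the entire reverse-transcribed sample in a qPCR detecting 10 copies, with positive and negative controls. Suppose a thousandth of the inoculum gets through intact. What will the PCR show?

Let's put the numbers on the board. A thousandth of 1,000 TCID50 is just one TCID50, which sounds as though it might slip under the detection limit. But the PCR counts RNA whether or not the particle is infectious, and a thousandth of 30 million copies is 30,000 copies. Against a limit of 10, we start with a 3,000-fold margin.

Now we can ask how much of that margin the handling uses up. An hour at 20,000×g in a small tube pellets a good share of intact HIV, although the pellet will be invisible and some may be lost. Trizol extraction loses more at these low RNA amounts, and reverse transcription is incomplete. As rough figures, let's allow 50% recovery from the spin, 50% from extraction and 30% from reverse transcription. That leaves a little over 2,000 templates, and we put all of them into the PCR. Even at a poor overall recovery of 1%, we still have 300.

For a false negative, we would have to lose more than 99.97% of the material. That would take an outright failure, such as discarding the pellet or badly inhibiting the reaction, and ordinary inefficiency doesn't come close. Glycogen carrier and keeping the cDNA within the volume the PCR mix tolerates are enough to make that unlikely.

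So we should see a clear positive in all three inserts, at roughly hundreds to several thousand copies, or about five to ten cycles earlier than the 10-copy standard. The measured number will probably fall below the true 30,000 because of processing losses, but passage of a thousandth of the inoculum will be comfortably detected.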